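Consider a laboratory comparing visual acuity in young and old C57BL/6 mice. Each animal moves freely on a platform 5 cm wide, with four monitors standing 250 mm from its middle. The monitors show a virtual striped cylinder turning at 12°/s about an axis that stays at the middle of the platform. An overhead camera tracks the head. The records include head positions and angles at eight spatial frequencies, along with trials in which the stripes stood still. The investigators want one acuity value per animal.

Before scoring an optomotor experiment, establish whether the animal's movements could shift the stimulus. When a cylinder is rapidly recentered on the head, the stripes expand on one side and may startle the mouse as a looming object would. Its reaction then moves the cylinder again. Rigs of that kind need their recentering slowed and tuned on live animals.

In this experiment the axis stays at the middle of the platform. Head movements change nothing on the monitors, so the loop cannot form, and standard scoring is appropriate.

First, unwrap the head angles and convert them to angular velocity by dividing each change between frames by the frame interval.

Second, calculate for each trial the fraction of frames in which head velocity lies within 9°/s of stimulus velocity. At 12°/s, this means between 3 and 21°/s in the direction of the stripes.

Third, score the stationary trials against the same stimulus velocity trace. This estimates how often spontaneous movement matches by chance. Subtract it from the scores for moving stripes.

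Fourth, average the corrected scores at each spatial frequency for each mouse. Fit a logistic function to the falling side of the curve, and take the frequency at half its maximum as acuity.

Fifth, check the healthy young animals before comparing ages. Their responses should peak near 0.2 cycles/degree, with a threshold near 0.4.

Finally, report the geometric uncertainty. A head displaced by d from the axis, at screen distance D, sees a spatial frequency altered by up to roughly d/D. Here that is about 4% at 10 mm and 10% at the platform's edge. Use the recorded positions to confirm that both age groups kept their heads at similar offsets, and then compare their acuities with the mouse as the unit of analysis.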